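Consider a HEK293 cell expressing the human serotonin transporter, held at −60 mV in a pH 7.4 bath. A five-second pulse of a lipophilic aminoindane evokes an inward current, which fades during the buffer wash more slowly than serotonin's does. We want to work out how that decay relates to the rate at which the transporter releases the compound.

Current decays as transporters finish cycling, provided none reload. But the amine's neutral fraction, 1/(1 + 10^(pKa − pH)), enters cells and leaks back during washout, reloading them. Recording at external pH 5.5 from the outset cuts that fraction about 80-fold. Because the remainder can still prolong decay, switch directly into 100 µM cocaine at pH 5.5 to capture returning transporters. Treat serotonin identically and compare single-exponential rates. The whole difference may vanish, and only surviving slowness supports slow release or a slow conformational step. Results vary between labs, so compare both washes yourself.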